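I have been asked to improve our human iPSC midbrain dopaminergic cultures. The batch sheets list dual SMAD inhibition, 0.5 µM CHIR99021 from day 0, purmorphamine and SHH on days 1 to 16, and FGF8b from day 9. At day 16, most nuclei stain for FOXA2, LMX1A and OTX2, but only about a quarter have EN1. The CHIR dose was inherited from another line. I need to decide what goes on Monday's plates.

This staining pattern can arise when purmorphamine is stopped after about a week, because FOXA2 spreads before Hedgehog stimulation has finished promoting EN1. Our sheets show both agonists present right up to harvest, however, so there is no exposure left to extend.

I will go ahead with the usual CHIR titration, since too little WNT activity can leave cells too anterior. I'll try 0.5, 0.7, 0.8 and 1.0 µM with everything else fixed, count EN1/LMX1A double-positive cells among all nuclei, and take the best dose that preserves FOXA2 and OTX2 without inducing GBX2.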